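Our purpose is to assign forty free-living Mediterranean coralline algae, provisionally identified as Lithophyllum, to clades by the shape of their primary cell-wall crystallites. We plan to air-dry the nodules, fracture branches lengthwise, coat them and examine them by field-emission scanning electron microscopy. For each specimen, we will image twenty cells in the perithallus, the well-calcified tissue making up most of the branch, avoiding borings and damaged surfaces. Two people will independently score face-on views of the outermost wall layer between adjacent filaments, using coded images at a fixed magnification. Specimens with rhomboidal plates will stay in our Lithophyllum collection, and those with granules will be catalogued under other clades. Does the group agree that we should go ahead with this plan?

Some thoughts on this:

Air-drying will collapse the soft cell contents, but the wall crystallites are magnesium calcite and should keep their shapes. A conductive coat a few nanometres thick is also small beside the features being scored, so preparation seems acceptable. Viewing angle could matter, since a plate seen edge-on or a rod seen end-on can look like something else. Restricting scoring to face-on views of the outermost layer largely deals with that, and coded images with two scorers limit wishful reading.

I am less comfortable with where the cells come from. The sorting rule needs Lithophyllum to show rhomboidal plates specifically in the perithallus. A coralline branch has a thin surface epithallus, dividing cells just beneath it, and progressively older perithallial cells inside. These cells differ in how their walls grow and calcify, and crystal shape depends on the organic matrix and space in which the mineral forms. A shape that identifies a clade near the surface therefore need not hold deeper in the branch. The primary wall between perithallial filaments could be granular even in a true Lithophyllum, and being well calcified does not make that tissue diagnostic. Results on whether these walls look granular do differ between laboratories.

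Would the replication catch this? Twenty cells from the same tissue would share the same bias, and both scorers could agree perfectly that they see granules. Since all forty identifications are provisional, nothing in the plan separates a specimen from another clade from a Lithophyllum whose inner tissue simply lacks plates. Granules would then be treated as positive evidence for moving it, so the error would pass straight into the catalogue.

I would not start recataloguing under this rule. I am unsure how often perithallial granules would mislead, but the risk of removing real Lithophyllum seems substantial. First image a few specimens identified by DNA, including Lithophyllum and another clade, comparing the epithallus and dividing layer with the perithallus on the same fractures. Then sort the forty using only a tissue in which crystallite shape separates those known specimens.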